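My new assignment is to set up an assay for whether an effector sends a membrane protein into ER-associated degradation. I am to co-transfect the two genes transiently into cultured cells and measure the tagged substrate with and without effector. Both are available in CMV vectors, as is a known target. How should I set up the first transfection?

The choice that matters most is how much substrate I make. Equal amounts of two CMV plasmids would be easy, but a bound, sensitive substrate can then look stable. That is known qualitatively for US11 and MHC class I in HeLa. My pair may tolerate a different load, so I need to check.

I'll use the customary substrate dose plus fivefold and twentyfold dilutions, each with and without one fixed effector dose. Promoterless filler will even out the DNA. The known target runs alongside, and I'll normalize responses to an unrelated protein bearing the same tag.

If dilution increases the proportion lost, I have masking. Less plasmid is the simplest fix. I can't assume that an SFFV promoter would help, since it is strong in many cells.

I'll confirm turnover with a 30-minute pulse and 0- and 45-minute chases. A negative counts only if per-cell expression fell, the known target was degraded and the chase shows no effector dependence.

If the full dose gives strong, specific degradation, I'll keep it. Otherwise I'll use the lowest reliably measurable level.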